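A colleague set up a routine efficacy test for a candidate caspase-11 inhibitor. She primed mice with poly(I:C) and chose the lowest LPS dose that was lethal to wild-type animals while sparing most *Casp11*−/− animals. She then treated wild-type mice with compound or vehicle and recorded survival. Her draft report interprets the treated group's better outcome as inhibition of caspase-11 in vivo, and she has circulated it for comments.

Repeat the test at the lowest challenge that reliably brings primed *Tlr4*−/− mice to humane endpoints, and include compound and vehicle groups of that genotype, followed beyond 48 hours. Her titration shows that caspase-11 is necessary, but priming can leave TLR4 necessary too, so a TLR4 blocker might look identical. About 25 mg/kg in PBS is a starting point, although it comes from one colony and needs a local pilot. *Casp11*−/− mice must remain better off, yet perhaps only a quarter will survive. She should resist reducing the dose to improve that.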